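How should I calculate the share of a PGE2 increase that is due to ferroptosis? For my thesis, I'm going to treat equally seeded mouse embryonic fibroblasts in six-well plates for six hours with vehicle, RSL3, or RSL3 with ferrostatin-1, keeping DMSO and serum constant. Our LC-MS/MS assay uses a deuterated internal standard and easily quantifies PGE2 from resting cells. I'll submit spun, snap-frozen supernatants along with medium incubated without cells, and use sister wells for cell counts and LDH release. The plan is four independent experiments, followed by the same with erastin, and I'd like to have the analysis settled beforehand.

PGE2 starts as arachidonate in membrane phospholipids, which is released and converted by cyclooxygenase and a PGE synthase. RSL3 opens another route for the same arachidonate. With GPX4 inhibited, radical peroxidation can produce E2-isoprostanes, including 8-iso-PGE2, and even some PGE2 and its mirror image. Ferrostatin-1 suppresses this chemistry along with cell death.

Products of both routes can reach the medium and remain after spinning and freezing. Cell-free medium accounts for serum background, but not for oxidation products made in cells. In the spectrometer, the isomers share PGE2's mass and major fragments, so any that coelute are counted as PGE2. The deuterated standard corrects recovery and ion suppression without separating them, and good performance on resting cells says little about interference generated during ferroptosis. A large, fully rescued increase could therefore partly represent other molecules, with erastin reproducing the error.

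This risk warrants one pilot comparing RSL3 with and without indomethacin pretreatment, at a dose that abolishes resting PGE2 production. If the increase disappears while LDH release stays similar, the signal can be treated as cyclooxygenase-derived PGE2 and the assay retained. If much persists, the chromatography should be adjusted to resolve the isomers before the main series, with any unresolved signal reported as PGE2 plus isomers.

The concentration then enters a subtraction. Dividing by surviving cells would inflate the RSL3 value, because dead cells also contributed, so amounts per equally seeded well are appropriate, with counts and LDH documenting rescue. Ferrostatin-1 might also alter resting production, which would be wrongly credited to ferroptosis. A ferrostatin-only well in each experiment supplies the proper baseline.

Take the total increase as RSL3 minus vehicle, and the remaining increase as RSL3 with ferrostatin-1 minus ferrostatin-1 alone. Given a clear increase and essentially complete rescue, calculate one minus the ratio of remaining to total within each experiment, and report the mean and confidence interval across the four. Call this the ferrostatin-sensitive share, since the inhibitor cannot separate lipid peroxidation from death itself.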